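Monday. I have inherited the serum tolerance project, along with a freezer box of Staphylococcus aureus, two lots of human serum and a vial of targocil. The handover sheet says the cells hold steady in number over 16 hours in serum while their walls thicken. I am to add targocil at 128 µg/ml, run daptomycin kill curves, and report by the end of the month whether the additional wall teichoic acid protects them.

What would an unchanged kill curve mean? Either the added polymer is irrelevant, or it was added anyway. I can't exclude the second. Blocking export sounds sufficient, but in serum this much targocil can still leave D-alanylated teichoic acid raised, whatever it does in broth.

I'll order two inhibitors of the opening TarO step and run them separately for the full incubation: tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Tunicamycin alone won't do, as it can hit peptidoglycan too. I'll stick to one serum lot, keep broth and serum-only controls, and plate to rule out killing.

Those doses have thin support, so chemistry comes before kill curves. I need extracts from matched cell numbers, native gels with alcian blue, and enzymatic D-alanine readings. If (inhibitor − broth)/(serum − broth) isn't about zero for both, I'll rework the treatment.

Then everything gets daptomycin in serum, with peptidoglycan dry weights alongside. My report will address only the newly added polymer, since the old material stays put.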